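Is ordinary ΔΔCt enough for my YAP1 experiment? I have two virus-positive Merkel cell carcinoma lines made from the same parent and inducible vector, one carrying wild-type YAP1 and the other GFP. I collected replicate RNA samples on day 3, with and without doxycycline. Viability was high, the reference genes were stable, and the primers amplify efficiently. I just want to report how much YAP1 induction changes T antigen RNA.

Yes, use ordinary ΔΔCt with your GFP line as the control. For each sample, subtract the reference Ct from the T antigen Ct. Within each line, subtract the uninduced ΔCt from the induced ΔCt. The fold change is then 2^−[ΔΔCt(YAP1) − ΔΔCt(GFP)]. Run a two-sided test on the Ct scale across biological replicates, and give a confidence interval.

Baselines cause trouble in this system when the comparator is a TEAD-binding-defective protein, such as YAP1 S94A. That mutant can raise T antigen, which makes the wild-type decrease look larger than it is. Your comparator is induced GFP in the same vector, so that source of inflation is absent, and doxycycline exposure is already accounted for. You need no further line or correction to answer your question.

A drop of roughly half would be unsurprising, although qPCR scatter can leave a change of that size short of significance. Describe your result as the effect of YAP1 induction on T antigen RNA, without assigning it a mechanism.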